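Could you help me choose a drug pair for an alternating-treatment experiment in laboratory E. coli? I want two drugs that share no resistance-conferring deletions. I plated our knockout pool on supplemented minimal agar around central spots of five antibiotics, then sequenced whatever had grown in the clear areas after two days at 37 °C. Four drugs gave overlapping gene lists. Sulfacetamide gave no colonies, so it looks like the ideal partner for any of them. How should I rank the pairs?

First take the sulfacetamide screen to seven days, with parent-only plates alongside, replating if necessary. Two days usually serves for other classes, but sulfonamide-resistant mutants can grow so slowly within the zone that they are still invisible then. Your empty list automatically overlaps with nothing, which could put the wrong pair on top. Mark it inconclusive for now. After the week, check colony counts against the parent plates, sequence, and keep genes seen in two or more separate colonies. Only then count shared genes and rank the pairs.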